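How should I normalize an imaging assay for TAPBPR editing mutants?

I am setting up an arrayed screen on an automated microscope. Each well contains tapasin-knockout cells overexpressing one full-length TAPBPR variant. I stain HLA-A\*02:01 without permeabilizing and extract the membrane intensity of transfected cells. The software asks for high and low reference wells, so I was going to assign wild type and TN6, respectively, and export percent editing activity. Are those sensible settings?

Rebuild the variants as fusions of the TAPBPR luminal domain to the HLA-G transmembrane domain before you image the collection. No normalization can make the full-length signal specific for editing.

Natively anchored TAPBPR resides mainly in the ER and Golgi, where it is thought to recognize partly folded MHC-I fairly permissively. TN6 thus fails to bind mature molecules but still brings HLA-A\*02:01 to the surface. Your high and low references could be nearly equally bright. The fusion reaches the plasma membrane, and in that format wild type rescues while TN6 does not.

Set empty vector as the low reference and the matching wild type as the high one. Report relative rescue, calculated from intensity as (variant − vector)/(wild type − vector). On a pilot plate with both formats, look for a high full-length TN6 score and a fusion TN6 score near zero. A TN6 fusion that still rescues rules out an editing interpretation.

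Image surface and total TAPBPR in companion wells, and verify interesting variants by exchange assays with purified protein. Repeat the pilot for any new allotype, since even the wild-type fusion does not rescue HLA-A\*01:01.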